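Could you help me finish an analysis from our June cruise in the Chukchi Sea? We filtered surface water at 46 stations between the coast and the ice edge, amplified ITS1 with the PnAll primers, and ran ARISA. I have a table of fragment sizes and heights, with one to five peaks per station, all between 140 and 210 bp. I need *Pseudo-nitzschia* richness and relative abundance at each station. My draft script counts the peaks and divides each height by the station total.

Classify the peaks before your script counts or sums them. Although PnAll is described as genus-specific, it perfectly matches *Fragilariopsis oceanica*, a common Arctic diatom whose 190 bp product falls inside your window. Counting it doubles richness at a station with one true species. If it supplies a fraction f of the signal, it also multiplies every *Pseudo-nitzschia* proportion by 1 − f. Since it favors cold, salty water, you could get a false gradient along your transect.

1. Measure your sizing offset against sequenced products, correct the sizes, and bin at 1 bp resolution.
2. Label the confirmed targets: *P. pungens* (142 bp), *P. obtusa* (147), *P. seriata* (150 and 151), *P. delicatissima* (168), *P. arctica* (178) and *P. granii* (180). The last two run 1 bp longer than their sequences predict, and *P. australis* also gives 150 bp.
3. Label 190 bp as *F. oceanica*. Leave everything else unassigned, even to genus, because other polar diatoms may amplify too.
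4. Count confirmed species for richness, taking *P. seriata* once. Add unassigned peaks for an upper estimate.
5. Divide each target's height by the summed target heights at that station. With no targets, richness is zero and proportions are undefined.
6. Report *F. oceanica* and unassigned peaks separately as shares of total signal.
7. Recalculate with unassigned peaks in the denominator, and sequence any that alter your conclusions. Sequence common peaks now and periodically, and screen any regional diatom sequences for primer matches and product lengths.

These proportions describe amplified ITS1 copies. They have not been validated against cell counts, so compare them with microscopy before making claims about cells. For comparisons with published values, match the authors' signal measure, cutoff and denominator, which may include *F. oceanica*.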